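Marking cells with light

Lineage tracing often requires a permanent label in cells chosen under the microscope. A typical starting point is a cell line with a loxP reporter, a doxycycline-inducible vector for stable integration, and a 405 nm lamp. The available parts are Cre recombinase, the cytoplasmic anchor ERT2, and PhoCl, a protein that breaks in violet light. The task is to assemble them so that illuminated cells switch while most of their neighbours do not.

Build Cre-PhoCl-ERT2-linker-ERT2. Keep Cre full length with its N-terminus free, and use a flexible glycine-serine linker of about seven residues. One cleavage then removes both anchors.

Placing PhoCl and ERT2 at each end looks more secure, but in stable, inducible cells that protein can photoconvert without causing recombination. Needing two cleavages is a plausible reason, although the evidence is thin and a shortened Cre N-terminus may also be responsible. A single anchor permits recombination but leaks heavily.

Even tandem anchors leave background, so keep expression low and brief. Titrate a 24-hour doxycycline pulse from around 2-10 nM, wash it out, and illuminate promptly. Begin with three 30-second exposures, four hours apart, at 405 nm and 0.5 mW/mm².

After five to six days, count switched cells in untreated, light-only, doxycycline-only and doubly treated cultures. Calculate (doubly treated − untreated)/(doxycycline-only − untreated), and adopt the condition with the highest ratio that still labels enough cells. Repeat this tuning whenever the reporter or tissue changes.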